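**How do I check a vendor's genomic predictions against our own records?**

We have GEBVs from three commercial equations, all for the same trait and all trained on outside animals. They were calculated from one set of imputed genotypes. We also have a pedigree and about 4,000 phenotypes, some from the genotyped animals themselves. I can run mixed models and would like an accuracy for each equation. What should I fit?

Treat each GEBV as a second trait in a pedigree-based bivariate REML analysis:

GEBV = mean + animal + residual

Phenotype = fixed effects + animal + residual

The correlation between the two animal effects is your accuracy. Make both the genetic and residual 2 × 2 matrices unstructured.

The residual matrix is where people slip. They pin the GEBV entries at zero because marker sums have no environment. Yet genotyping, imputation and pedigree errors all produce departures from expected inheritance. Forced into the animal effect, independent noise dilutes the correlation, whereas an ignored positive residual covariance exaggerates it. Don't count on cancellation. The support for these biases is theoretical, so try the pinned version as a sensitivity check.

Fit each GEBV alone first, because each equation weights badly imputed markers differently. This gives starting variances and a heritability to report. If that is clearly under one, investigate parents, sample swaps and imputation.

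Finally, quote standard errors. With only a few thousand phenotypes they may be 0.2 or 0.3, which could leave your three vendors indistinguishable.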